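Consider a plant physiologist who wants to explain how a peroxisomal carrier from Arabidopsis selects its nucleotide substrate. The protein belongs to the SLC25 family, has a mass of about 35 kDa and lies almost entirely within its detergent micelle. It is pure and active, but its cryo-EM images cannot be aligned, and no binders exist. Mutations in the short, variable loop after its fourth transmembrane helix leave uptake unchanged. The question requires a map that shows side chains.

A fiducial helps only as far as it is rigidly attached. BRIL fusions can flex at their junctions despite careful design, leaving a sharp Fab beside a blurred target. Epitope grafting should therefore be considered first.

Choose a relative whose nanobody binds mainly one short loop of similar length. Its function and organelle do not matter. Here the donor is uncoupling protein 1, with its loop between helices 4 and 5.

Superpose the donor complex on the target model and replace the entire epitope-bearing segment. Join where the backbones coincide, retain helical register and omit linkers. Then mutate neighboring positions to reproduce the donor's loop supports and nanobody contacts.

Adapt the nanobody to the universal Fab, NabFab, by copying the Fab-contacting framework residues from TC-Nb4 while preserving antigen contacts. Assemble the chimera, nanobody, NabFab and elbow-stiffening anti-Fab nanobody, and verify coelution.

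Support for this strategy comes from a single target. Check expression and uptake against wild type, judge pilot maps by the carrier's helices and exclude the graft from biological interpretation. BRIL remains the fallback.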